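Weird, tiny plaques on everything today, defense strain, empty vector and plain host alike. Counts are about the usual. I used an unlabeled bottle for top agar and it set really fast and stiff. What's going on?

That bottle was almost certainly bottom agar (about 1.5%) instead of top agar (0.5 to 0.7%). A stiff overlay slows phage diffusion, so you get the usual number of plaques, only smaller, on every strain.

- Replate with fresh, labeled top agar held at about 50 °C. One plain host plate using the mystery bottle alongside will confirm it.
- If you're short of top agar, mix known 1.5% agar with one to two volumes of warm broth, plus your usual calcium or magnesium.

Today's counts are probably fine as rough titers, but repeat the defense comparison, since pinpoint plaques are easy to miss and size differences will be hidden.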